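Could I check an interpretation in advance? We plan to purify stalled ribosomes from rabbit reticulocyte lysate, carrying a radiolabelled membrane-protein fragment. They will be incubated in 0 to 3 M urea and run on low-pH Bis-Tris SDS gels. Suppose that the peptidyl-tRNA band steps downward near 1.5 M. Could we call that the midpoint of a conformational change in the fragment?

You would be crediting one half of a joined molecule with the movement of the whole. Pretreatment can alter how such a molecule migrates, even in detergent, in a way that depends on the other half.

Your other half is tRNA. In one stalled-ribosome system, intermediate urea concentrations make peptidyl-tRNA run faster, while the chain stripped of tRNA runs uniformly. Nobody has established why. I can only suspect the same of your complexes, but if so, your midpoint could be unrelated to the fragment's folding.

The step alone therefore would show neither unfolding nor cleavage. Split each sample after incubation, digest one half with RNase A, and run both. A level digested row would show that the step needs the tRNA. If it persists, look into incomplete digestion, proteolysis and gel distortion. For folding itself, use a separate readout, such as the labelled fraction of a buried cysteine.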